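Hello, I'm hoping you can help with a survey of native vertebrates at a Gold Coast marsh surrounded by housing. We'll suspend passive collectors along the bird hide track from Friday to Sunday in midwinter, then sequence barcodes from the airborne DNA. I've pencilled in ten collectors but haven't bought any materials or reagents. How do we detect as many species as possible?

The length of an airborne species list depends jointly on the collector and the extraction kit. Dry cotton with DNeasy Blood & Tissue finds about double what smaller, differently mounted paraffin gauze manages with its best option, Zymo Quick-DNA. Use Zymo on both and little difference remains.

Raise your ten to fifteen if possible, because taxa keep accumulating at twelve. Fix sterile 7.5 × 7.5 cm cotton gauzes to steel rings for the weekend. Extract each whole with Blood & Tissue, amplify with Mamm02 and V12S-U in separate reactions, and combine the lists.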